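An immunologist would naturally assume that knocking down the trafficking protein Sec22b simply interrupts delivery from the endoplasmic reticulum. However, endosomes carrying the enzyme IRAP can disappear too, possibly through misrouting, while routine markers look normal. Poor antigen presentation might reflect either loss. In general, when functions depend on common machinery, confirming the intended change says little about what has been preserved.

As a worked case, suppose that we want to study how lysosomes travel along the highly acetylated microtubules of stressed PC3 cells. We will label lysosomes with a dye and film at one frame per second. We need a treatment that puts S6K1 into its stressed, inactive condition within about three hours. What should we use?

A direct inhibitor such as PF-4708671 looks tidiest. Like the knockdown, though, it would pass its routine check, here a fall in phospho-S6, while something unmonitored changed. The possible equivalent of the missing endosomes is a pool of dephosphorylated, cytoplasmic S6K1 thought to sustain acetylation. That explanation is tentative, but the drug does reduce acetylation in this line. We would be filming less acetylated tracks while believing the opposite.

Choose an actual mTORC1-suppressing stress, such as nutrient withdrawal. Stress turns down both catalysis and Thr389 phosphorylation. PF-4708671 blocks catalysis with Thr389 phosphorylation elevated, so it produces a different state and may compromise non-catalytic work. Before filming, blot stressed and control lysates at three hours for phospho-Thr389, phospho-S6, acetylated tubulin and each total protein. Proceed when both phosphorylation signals are down and the acetylated-to-total tubulin ratio exceeds the control's.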